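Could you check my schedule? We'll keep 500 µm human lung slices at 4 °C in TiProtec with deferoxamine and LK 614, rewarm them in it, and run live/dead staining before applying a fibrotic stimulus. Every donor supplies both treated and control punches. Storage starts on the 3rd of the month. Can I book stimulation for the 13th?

Donor variation would be most people's concern, but your paired controls handle that. What catches my eye is a simple health check preceding a demanding task, since tissue can pass one and fail the other. Lettuce rich in the pigment reporter RUBY, for instance, can grow vigorously and still set almost no seed.

For the stain to mislead you about your formulation, though, there must be a chelator penalty for it to hide. That appears at three to four weeks, when metabolism falls well below that of chelator-free slices. Your dates are ten days apart, and through day 14 both versions preserve metabolism and fibrotic responsiveness similarly.

Book the 13th. Add the usual 100 µM deferoxamine and 20 µM LK 614 fresh, store each punch in 500 µL, and rewarm for three hours at 37 °C before stimulating.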